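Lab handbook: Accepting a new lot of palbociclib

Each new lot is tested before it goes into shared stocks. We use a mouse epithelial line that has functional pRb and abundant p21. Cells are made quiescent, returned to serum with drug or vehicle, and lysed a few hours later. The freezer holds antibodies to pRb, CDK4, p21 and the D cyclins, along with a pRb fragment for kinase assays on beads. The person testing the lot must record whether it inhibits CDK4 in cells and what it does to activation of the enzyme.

Never reject a lot because a cyclin D1 precipitate stays active. An effective dose can leave both its kinase activity and its CDK4 T172 phosphorylation intact, while both fall in a p21 precipitate.

1. Run a DNA-labeling time course and choose a harvest before S phase, so that the comparison is made in G1.
2. Titrate the lot against phospho-pRb divided by total pRb in whole lysates, using a CDK4 site such as the equivalent of human T826. This decides acceptance, because it records what happened with the drug present.
3. Divide each lysate among cyclin D1, cyclin D3 and p21 precipitations. None can replace another. Cyclin antibodies collect CDK4 with or without p21, and treatment apparently leaves the active kinase p21-free, even if most was p21-bound beforehand.
4. Measure activity, CDK4, cyclin and p21 in each precipitate. Washing should remove this reversible drug, so the activity shows what the enzyme can do once released from it.
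5. Separate CDK4 on two-dimensional gels, where the T172-phosphorylated form is the most acidic. Calculate phosphorylated CDK4 divided by total CDK4, and activity divided by recovered CDK4. Record recovery too, since ratios conceal movement between pools.
6. Include a culture given roscovitine throughout stimulation. In p21-expressing cells, this tests whether you can detect a loss of cyclin-bound phosphorylation.
7. Accept a lot that lowers cellular phospho-pRb at the usual dose, even if cyclin-associated activity persists. A decrease in the p21 precipitate is only supporting evidence, because CDK2 or CDK7 inhibition also produces it.

The evidence for this pattern is qualitative and comes from one human line, so establish it in our mouse cells with a trusted lot first. To check the proposed redistribution, deplete p21 from treated lysate and precipitate cyclin D1 from the remainder. The active kinase should still be there.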